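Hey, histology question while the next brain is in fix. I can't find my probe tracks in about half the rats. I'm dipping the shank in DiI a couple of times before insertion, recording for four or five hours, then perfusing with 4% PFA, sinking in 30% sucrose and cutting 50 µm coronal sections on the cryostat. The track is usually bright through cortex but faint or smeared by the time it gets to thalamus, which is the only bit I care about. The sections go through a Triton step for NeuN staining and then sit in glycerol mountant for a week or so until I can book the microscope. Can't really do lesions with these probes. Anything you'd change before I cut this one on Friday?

I'd image the tracks before any Triton touches them. DiI sits in membranes, so detergent strips it out, and a week in glycerol lets what remains spread. Thalamus probably suffers most because dye wipes off on the way down.

For Friday:

- Mount alternate sections through the track in PBS, with DAPI if you like, and image them that day. Any basic fluorescence scope with a rhodamine filter will do.
- Stain the remaining sections for NeuN and align them using vessels and outlines. DAPI alone may give you enough of the nuclear boundaries.
- If you can't get a microscope, delay cutting and leave the brain in sucrose with azide at 4°C.
- If you need both labels in one section, photograph the DiI first, then try omitting Triton, accepting shallower NeuN staining.

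Compare a few sections straight off the cryostat with their stained neighbours. If the thalamic track starts bright and then fades, processing is the problem. If it's already faint, you need more dye on the tip, so give future probes five to ten dips in 1 to 2 mg/ml DiI in ethanol, drying between dips. Fixable CM-DiI also survives permeabilisation much better.

Where the tip is still invisible, extend the cortical track to your recorded insertion depth, allowing for shrinkage.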